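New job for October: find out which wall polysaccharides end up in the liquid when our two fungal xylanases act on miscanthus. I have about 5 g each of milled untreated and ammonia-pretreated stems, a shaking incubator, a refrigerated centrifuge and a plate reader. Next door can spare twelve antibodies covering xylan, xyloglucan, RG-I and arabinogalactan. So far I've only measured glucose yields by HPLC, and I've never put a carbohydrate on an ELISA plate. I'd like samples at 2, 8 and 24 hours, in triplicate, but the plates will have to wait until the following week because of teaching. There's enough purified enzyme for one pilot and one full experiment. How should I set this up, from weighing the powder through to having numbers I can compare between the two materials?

I'd run a separate tube for each time point and test the supernatants by ELISA. Two materials, three treatments (each xylanase and no enzyme), three times and triplicates make 54 tubes, plus enzyme-only blanks.

Weigh 20 mg per tube and add 1 mL of 50 mM sodium acetate, pH 5, with 0.02% azide. Omit BSA, which competes for the plate. Start with 20 µg enzyme, shaking at 40°C. At each time, chill, spin cold for 10 minutes at 15,000 g and freeze the supernatant in aliquots. Don't boil by default, as even five minutes at 95°C can remove much of the soluble arabinogalactan and RG-I signal, probably because protein-linked glycans precipitate. The risk is clearest for untreated grass, so it could skew your comparison.

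Use the pilot to choose dose and dilutions, and to compare unheated supernatant with some boiled for 10 minutes and respun. Boiling stops digestion during coating, but adopt it only for antibodies whose no-enzyme signals survive in both materials. Otherwise, keep everything cold.

Coat high-binding plates overnight at 4°C with 50 µL, trying 1:5, 1:25 and 1:125 in PBS. Block with 3% milk in PBS, then give primary (typically 1:10) and matching HRP secondary an hour each, washing between steps. Develop with TMB, stop with acid and read at 450 nm.

Compare materials antibody by antibody on the same plate, at one unsaturated dilution. Report signals before and after subtracting no-enzyme controls, since ammonia itself solubilises polysaccharides. Measure reducing sugars too, because short fragments don't stick, so falling xylan signal can mean more digestion.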